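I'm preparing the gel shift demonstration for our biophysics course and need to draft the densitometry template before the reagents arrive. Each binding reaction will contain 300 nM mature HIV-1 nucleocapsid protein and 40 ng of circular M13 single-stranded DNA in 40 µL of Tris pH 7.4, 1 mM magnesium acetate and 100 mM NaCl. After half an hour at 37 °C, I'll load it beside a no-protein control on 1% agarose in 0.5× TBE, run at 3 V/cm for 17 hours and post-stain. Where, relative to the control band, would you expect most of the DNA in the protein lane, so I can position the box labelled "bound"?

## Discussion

The usual expectation is that a basic protein adds mass and cancels charge, putting bound DNA above the control. Whether that holds depends on coverage. Your DNA is at 1 ng/µL, or about 3 µM nucleotides, so you have one protein per ten nucleotides. Nucleocapsid covers roughly five to eight, which makes this substantial but incomplete coating. I'd expect good binding in 100 mM NaCl with so little magnesium.

But nucleocapsid also condenses nucleic acids. Free M13 is a floppy circle of over seven thousand nucleotides, fairly expanded in dilute TBE, and its progress through agarose depends strongly on its dimensions. The mature protein has only 55 residues, so it adds little bulk while drawing that circle into a much tighter particle. Easier passage through the pores can then outweigh the lost charge, making the complex run faster than naked DNA.

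The strongest alternative is aggregation, which would hold DNA in the well. That becomes more likely at saturation and beyond, whereas your reaction is dilute and somewhat below it, so I'd expect mostly individual compact circles. Protein could also dissociate over 17 hours, particularly as EDTA competes for its zinc, but low ionic strength favours continued electrostatic binding. Partial loss would probably just shrink or smear the shift.

On balance, I'd put the "bound" box slightly ahead of the control band, farther from the well and toward the positive electrode. I'm moderately confident of that direction and much less sure of the distance, so keep the box movable until you have run one pilot gel with the actual protein batch.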